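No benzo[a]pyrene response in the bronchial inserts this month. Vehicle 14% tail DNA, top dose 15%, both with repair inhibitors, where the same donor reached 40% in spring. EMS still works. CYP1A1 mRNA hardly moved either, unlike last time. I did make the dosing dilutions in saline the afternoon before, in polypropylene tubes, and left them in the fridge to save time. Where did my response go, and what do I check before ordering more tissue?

Your benzo[a]pyrene most likely precipitated or stuck to the polypropylene overnight, since it is barely soluble in cold saline. Flat CYP1A1 fits a missing dose, and EMS shows the comet itself works.

Make fresh dilutions in DMSO in amber glass, then add them to warm medium immediately before dosing, keeping DMSO at or below 0.5%.

Before ordering tissue, compare fresh and overnight saline preparations on HepG2 cells or spare inserts, measuring CYP1A1 after 6 to 24 hours. Induction by only the fresh preparation settles it. If neither works, replace the stock and include beta-naphthoflavone to check that the cells are inducible. If induction returns in inserts without tails, replace the repair inhibitors and test them with benzo[a]pyrene diol epoxide, because EMS gives tails even without them.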